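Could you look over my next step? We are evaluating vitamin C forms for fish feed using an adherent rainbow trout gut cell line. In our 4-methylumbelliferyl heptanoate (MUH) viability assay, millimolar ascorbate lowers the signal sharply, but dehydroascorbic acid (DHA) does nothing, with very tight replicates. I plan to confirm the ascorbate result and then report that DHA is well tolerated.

Give DHA the second readout first. MUH measures esterase activity, and in glioblastoma cells it can stay flat while DHA lowers counts and cuts protein by up to half, despite agreement for ascorbate. Whether trout cells do this needs testing. At 24 and 48 hours, read MUH, immediately wash and fix the same wells, and stain them with sulforhodamine B. Compare both as blank-corrected percentages of untreated controls, and count parallel wells. If staining and counts fall, trust them. Until then, write that MUH detected no change but may miss an effect.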